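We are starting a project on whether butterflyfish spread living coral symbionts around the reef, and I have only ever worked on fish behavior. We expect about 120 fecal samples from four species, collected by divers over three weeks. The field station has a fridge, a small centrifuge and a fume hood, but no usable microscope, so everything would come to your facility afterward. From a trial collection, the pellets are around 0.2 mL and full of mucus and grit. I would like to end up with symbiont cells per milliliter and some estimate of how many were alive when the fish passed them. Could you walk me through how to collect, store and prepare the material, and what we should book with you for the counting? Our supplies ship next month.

I would fix the samples in formalin and stain them here with trypan blue. Symbionts fixed alive can still exclude it, while those already dead turn blue. Book our brightfield microscope and a hemocytometer, since grit and mucus clog cytometers. Allow about 40 hours plus training.

Have divers collect freshly passed pellets into separate tubes, keep them shaded at sea temperature, and process within two hours. Record pellet volume in a graduated tube, make up to 2 mL at a final 10% formalin (about 4% formaldehyde) in filtered seawater in the hood, disperse by pipetting, and refrigerate in darkness.

Here, homogenize for five seconds in the hood, rinse through 120 µm and then 20 µm mesh, and record the final volume. Mix three parts sample with two parts 0.4% trypan blue, wait five minutes, and make eight chamber counts of round, 6 to 12 µm symbionts. Correcting for all dilutions gives cells per milliliter of feces, and brown/(brown + blue) estimates the live fraction, ideally from 200 cells. This is an upper estimate, since cells that exclude dye may not grow. Treat each fish as a replicate, keeping zeros in density averages.

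Staining after fixation is not widely validated, especially after weeks of storage. Before shipping, let us fix healthy, heat-killed (60 °C for 15 minutes) and mixed symbionts and check that the signal survives your storage time. Include field controls for each species too.

If the trial fails, use a fixable green live/dead dye on half of each fresh sample and book our fluorescence microscope. Spin at 1,000 g for five minutes, wash, stain for 30 minutes in the dark starting at 1:1,000, wash and fix, including unstained controls. Pack single-use vials of dry dye with desiccant and DMSO, and ask about refrigerated shelf life, since it is normally frozen.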